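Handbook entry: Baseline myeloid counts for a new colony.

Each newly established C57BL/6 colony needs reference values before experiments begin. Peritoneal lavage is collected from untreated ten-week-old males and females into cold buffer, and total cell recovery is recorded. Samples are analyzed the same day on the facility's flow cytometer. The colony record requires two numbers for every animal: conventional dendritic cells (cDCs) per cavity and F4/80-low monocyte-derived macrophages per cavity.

In resting peritoneum, F4/80-low MHCII+ cells that carry both CD115 and CD11c are a mixture of monocyte-derived macrophages and apparent cDCs. Treating CD115 as proof of macrophage identity therefore overstates one count and understates the other equally. Intracellular RELMα divides this subset, whereas CD64 fails and CD206 is incomplete.

1. Stain for viability, CD45, lineage (CD3, CD19, Ly6G, Siglec-F), Ly6C, CD11b, F4/80, MHCII, CD11c and CD115. Work cold, because warming causes loss of surface CD115.
2. Fix, permeabilize and stain for RELMα. Process a fluorescence-minus-one tube identically so that the threshold reflects the same background.
3. Select live CD45+ lineage-negative singlets. Remove Ly6C+ MHCII− monocytes and F4/80-high macrophages, since a few of the latter also express RELMα.
4. Display CD115 against CD11c for the F4/80-low MHCII+ cells. Record CD115− CD11c+ cells as C, keeping the CD11b− ones because they are also cDCs. Record CD115+ CD11c− cells as M regardless of RELMα, because their replenishment depends on CCR2.
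5. Record the double-positive count D and its RELMα+ fraction p. **Macrophages equal M + pD, and cDCs equal C + (1 − p)D.** Measure p in every animal, since it may vary, and scale the counts to total recovery.
6. Confirm that Ly6C+ monocytes and CD115− cDCs are essentially RELMα-negative and that the M gate shows positive staining. If separation is poor, report M to M + D macrophages and C to C + D cDCs.
7. Inspect Ly6C in the RELMα− double positives, and treat positive cells as probably monocyte-derived because they may still be maturing. Report double negatives separately, as they may indicate CD115 loss or contamination.

This assignment comes from small steady-state chimera experiments and does not ensure pure populations. Type 2 cytokines induce RELMα and inflammation recruits monocytes without it, so treated mice and other tissues need revalidation, ideally through CCR2 or Flt3L dependence. The fixed samples cannot provide live cells.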